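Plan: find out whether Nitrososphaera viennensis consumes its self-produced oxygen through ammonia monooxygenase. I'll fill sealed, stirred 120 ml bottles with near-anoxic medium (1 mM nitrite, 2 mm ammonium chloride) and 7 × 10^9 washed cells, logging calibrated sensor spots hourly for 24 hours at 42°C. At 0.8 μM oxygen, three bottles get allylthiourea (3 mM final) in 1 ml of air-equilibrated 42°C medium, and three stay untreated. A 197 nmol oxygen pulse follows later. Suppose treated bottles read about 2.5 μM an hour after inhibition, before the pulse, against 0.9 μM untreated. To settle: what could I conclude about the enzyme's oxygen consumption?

Your comparison depends on what enters the treated bottles along with the inhibitor. Air-equilibrated medium at 42°C holds roughly 200 µM oxygen, so 1 ml carries about 200 nmol, essentially the same as your later pulse. In 120 ml, that adds about 1.6 µM. Starting from 0.8 µM, the injection alone takes you to 2.4 µM, and adding the 0.1 µM rise seen in the untreated bottles gives 2.5 µM. The carrier therefore accounts for the whole difference.

You might argue that the added oxygen persisting for an hour shows that consumption was blocked. However, the untreated bottles received no matching addition, so you don't know how much of it they would have removed over that hour. Also, if the enzyme had been consuming much oxygen and production continued unchanged, inhibition should have caused a rise beyond the injection step, and these numbers show essentially none. That doesn't prove the enzyme was idle, because 3 mM allylthiourea is a high dose, and blocking ammonia oxidation could also cut the electron supply for oxygen production and respiration.

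You could therefore conclude nothing firm about oxygen consumption by ammonia monooxygenase from 2.5 versus 0.9 µM. Prepare the inhibitor in deoxygenated medium, give the controls an identical inhibitor-free injection, and log every minute or so around additions to separate an immediate step from a change in slope. A cell-free injection will show how much oxygen still gets in. Then give both groups the 197 nmol pulse and compare removal rates at similar oxygen concentrations. Faster sustained accumulation and slower pulse removal with inhibitor would support consumption that depends on ammonia oxidation, although that would include downstream respiration as well as the monooxygenase itself.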